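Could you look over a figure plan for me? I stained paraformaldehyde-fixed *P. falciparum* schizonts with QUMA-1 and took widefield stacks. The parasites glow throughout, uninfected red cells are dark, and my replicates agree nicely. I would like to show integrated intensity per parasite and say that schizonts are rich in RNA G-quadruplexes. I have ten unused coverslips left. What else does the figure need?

In fixed *P. falciparum*, much of the QUMA-1 fluorescence appears nuclear and is lost with DNase, while only some is lost with RNase. The RNA selectivity known from human cells therefore can't be assumed, and your integrated intensities probably overstate RNA, however well they replicate. Schizonts also carry many genome copies. Support for this is still slim and gives no fixed percentage to subtract, so your figure needs its own digests.

Permeabilise the coverslips and assign two each to buffer alone, DNase at about 0.12 U/µl, RNases A and T1, combined enzymes, and an unstained blank. Incubate for an hour at 37°C, then stain all but the blanks with 1 µM QUMA-1 and DAPI. Check that DNase has removed the nuclear DAPI staining.

Choose schizonts of similar maturity, and score nuclei apart from cytoplasm wherever you can resolve them. For each enzyme, divide the drop from buffer by the difference between buffer and blank to get a rough sensitive fraction.

Show these panels together, and describe only the signal that withstands DNase but yields to RNase as candidate RNA G-quadruplexes.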